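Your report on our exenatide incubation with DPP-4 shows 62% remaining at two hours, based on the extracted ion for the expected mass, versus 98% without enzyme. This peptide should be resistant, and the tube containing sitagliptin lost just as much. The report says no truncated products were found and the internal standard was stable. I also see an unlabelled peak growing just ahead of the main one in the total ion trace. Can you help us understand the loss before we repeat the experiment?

The likeliest explanation is oxidation of exenatide's methionine by something in the enzyme preparation, which the no-enzyme control would miss. The sulfoxide is still uncleaved but 16 Da heavier, so it escapes the extracted ion window, and it typically elutes just ahead of the parent. Unchanged loss with sitagliptin and the absence of fragments argue strongly against DPP-4 cleavage.

The existing data should settle this, so we should first examine the spectrum under that peak:

- A shift of +4.0 m/z on the 4+ ion, or +3.2 on the 5+, indicates oxidation. We would then add the oxidised and unmodified areas at each time point and divide by the internal standard. If that total stays near its starting value, the loss is explained and you may not need a repeat.
- A different shift would suggest another modification or, if lighter, a missed product of a contaminating protease. That would call for MS/MS and a purer enzyme.

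If it is oxidation, the usual culprits are peroxides in glycerol or detergent, or trace metals. For any repeat:

- Desalt the enzyme into fresh buffer and add 1 to 5 mM free methionine plus 0.1 mM EDTA, which DPP-4 tolerates.
- Include a tube with enzyme-free filtrate of the original stock, to test its storage buffer.
- Run GLP-1 with and without sitagliptin to confirm activity and inhibition.
- Quantify both exenatide forms, keeping samples cold and dark. Report their sum as uncleaved and the oxidised fraction separately.

Should oxidation persist, change the enzyme lot or supplier. Meanwhile, please do not interpret the 62% as evidence of cleavage.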